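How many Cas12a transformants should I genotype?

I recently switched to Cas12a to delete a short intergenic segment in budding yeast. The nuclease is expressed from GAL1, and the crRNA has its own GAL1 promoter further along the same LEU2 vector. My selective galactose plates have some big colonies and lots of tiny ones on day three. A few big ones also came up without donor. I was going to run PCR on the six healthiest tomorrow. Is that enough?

A plate like yours can arise because the transformants no longer all carry the same plasmid. The two GAL1 copies can recombine, most likely discarding part of the editing system while keeping LEU2. Those cells pass selection and grow freely. Cells that retain everything must make Cas12a and repair the break, so they lag even if the deletion costs them nothing. Your six healthiest colonies are therefore among the least likely to be edited. Go for the tiny ones.

1. Verify on the map that there really are two GAL1 promoters. Single-copy vectors produce uneven colonies too, with no established link to editing, so the plate alone cannot tell you how to pick.
2. Leave the plates at 30°C until day four or five. If they are crowded, repeat with sparser plating, since competition also keeps colonies small.
3. Take eight to twelve isolated small colonies, and write down their sizes before restreaking. Add several big ones for comparison. The evidence covers only a few related vectors, so check the difference with yours.
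4. Run PCR with primers that bind beyond the donor's homology arms, and sequence only clones with a clean deletion band. A small colony can still be wild type.
5. Call the edited fraction of small colonies p. For a 95% chance of at least one positive, screen n = ln(0.05)/ln(1 − p), rounded up. If p were 0.3, you would need nine. If you find no positives, the formula cannot be used, and you should recheck the guide and donor.
6. Cure confirmed clones of the plasmid and grow them beside the parent. If one remains slow, suspect a petite mutation or a harmful effect of the deletion.

Do not reject your crRNA just because of the big colonies on the no-donor plate. Recombined plasmids can produce those even with a good guide.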